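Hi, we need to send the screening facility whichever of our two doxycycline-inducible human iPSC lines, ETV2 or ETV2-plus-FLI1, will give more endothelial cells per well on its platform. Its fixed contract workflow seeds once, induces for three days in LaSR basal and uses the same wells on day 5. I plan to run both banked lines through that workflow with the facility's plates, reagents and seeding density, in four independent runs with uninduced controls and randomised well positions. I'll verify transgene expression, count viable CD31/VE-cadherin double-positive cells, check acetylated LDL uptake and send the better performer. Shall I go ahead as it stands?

The quantity to be compared is the number of endothelial cells per well on day 5 of the facility's workflow. The proposed test measures it directly, using the banked lines and the same plates, reagents and seeding density.

Doxycycline does more than switch on the transgenes, since it can inhibit mitochondrial translation and alter the survival and growth of iPSCs. The lines might respond differently, and uninduced controls would not separate those effects from transgene action. However, the facility will apply the same exposure, so any such difference properly belongs in the yield. The same reasoning covers transactivator burden, integration site, silencing and how well each line attaches and grows in LaSR basal. These would confound a claim that FLI1 improves differentiation, but the decision only concerns which line performs better.

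A replating or sorting step could change the ranking by favouring cells that tolerate handling. Here the facility seeds once and uses the same wells, so crowding, detachment and any loss of identity after induction ends are all captured by the day 5 count.

The readout could also mislead. If cells are dissociated for counting, the enzyme can trim VE-cadherin, but both lines receive the same treatment and there is no particular reason for this to reverse their order. Acetylated LDL is also taken up by macrophages, and CD31 occurs on some blood cells, but requiring VE-cadherin as well makes substantial misclassification unlikely. Counting viable positive cells avoids rewarding a pure but sparse culture. Randomised positions deal with edge evaporation, uninduced wells reveal leaky differentiation, and four independent runs should expose a large, consistent difference. If the lines are too close to separate, little is lost by choosing either.

The risk of sending a materially worse line is therefore low, and the comparison should go ahead as it stands.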